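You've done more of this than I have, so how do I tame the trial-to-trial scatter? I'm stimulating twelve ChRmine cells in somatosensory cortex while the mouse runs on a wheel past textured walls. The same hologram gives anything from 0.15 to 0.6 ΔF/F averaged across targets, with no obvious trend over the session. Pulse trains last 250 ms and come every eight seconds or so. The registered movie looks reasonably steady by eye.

My best bet is behavioural state. Running and wall contact change both excitation and inhibition in somatosensory cortex, so identical light meets differently excitable cells. Triggering stimulation under consistent conditions is the likeliest fix.

Start with a targets by trials response heatmap, sorted in turn by running speed, wall contact and registration offset. That helps separate these causes:

1. State and touch should make responses vary with speed or contact. If you're in layer 2/3 barrel cortex, check strongly touch-driven targets separately, since they tend to sum touch and light responses while contact suppresses the rest, and averaging can hide both effects. Trigger at a fixed wall position after a second or two of steady running, keeping eight seconds as the minimum interval. Interleave identically triggered blanks to subtract sensory activity.

2. Brain motion can hide in a registered movie, because registration moves the image while the hologram stays put. Look at raw offsets around each train, where shifts of about 5 µm start to matter, and estimate axial drift against a z-stack. If these predict weak trials, tighten the head fixation, choose targets from an image taken during running, or use slightly larger spots or online correction.

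3. Measurement problems show up as dependence on prestimulus fluorescence or neuropil signal. Use a stable session-level F0, subtract each trial's prestimulus mean, discard artefact frames, and average about 500 ms after offset instead of taking the peak.

4. Marginal drive looks like individual cells failing independently. Interleave about 0.75, 1 and 1.25 times your current power, within your safe range, and choose the lowest that responds reliably. Replace persistently unreliable cells.

Cumulative desensitisation is unlikely with that spacing and no session trend. Do keep imaging power low, though, because the imaging beam can activate ChRmine.

Next session, I'd interleave about forty gated and forty ungated trials, plus blanks, and compare their standard deviations, since ranges exaggerate scatter. If blanks vary nearly as much as stimulation trials, you're mostly seeing ongoing activity. Should gating cost too many trials, keep your present design and include speed, contact and displacement as covariates.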